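Dear colleague,

An embryologist who sees a nerve tract reach its destination naturally assumes that guidance worked. However, many fibres may have halted at a turn along the way. Length and arrival describe only those that continued, which is probably how the defect gets overlooked. Comparing widths at and beyond the turn reveals it.

A neuroscientist may be similarly reassured when a mouse behaves normally after a targeted receptor deletion. Recordings can nevertheless show that many neurons in the relevant region lack the receptor's currents, and perhaps the others are enough. In each case, the surviving portion is mistaken for the whole.

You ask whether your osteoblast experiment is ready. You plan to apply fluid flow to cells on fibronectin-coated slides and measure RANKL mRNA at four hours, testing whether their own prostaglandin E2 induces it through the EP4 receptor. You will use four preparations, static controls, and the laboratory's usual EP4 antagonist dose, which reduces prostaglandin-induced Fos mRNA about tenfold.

Your design also leaves a surviving portion, and nothing in it tells you what that portion can accomplish. Receptors still signalling are your continuing fibres, and RANKL is the destination. If modest signalling induces it fully, you would see no inhibition and dismiss EP4 even if it were essential. I can't say that RANKL is so sensitive, but genes downstream of one receptor can saturate at widely separated doses.

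Add a pilot, therefore, and let RANKL itself determine the antagonist concentration. Measure both transcripts across prostaglandin dilutions, continuing until four-hour RANKL is back at baseline. Choose a fully inducing dose that covers plausible exposure under flow, and look for a nontoxic antagonist concentration that nearly removes the RANKL response. Then run static, flow and prostaglandin conditions, each with and without antagonist. If the drug blocks neither stimulus's effect on RANKL, write that adequate blockade was not shown and that EP4 may still contribute.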